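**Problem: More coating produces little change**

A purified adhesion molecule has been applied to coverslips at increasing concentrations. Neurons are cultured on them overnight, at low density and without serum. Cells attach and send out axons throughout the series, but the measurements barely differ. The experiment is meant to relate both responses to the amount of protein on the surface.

**Explanation:** Do not conclude that the molecule is inactive. Plain glass can sustain enough attachment and outgrowth to obscure it, seemingly through cell-derived proteins, even in these minimal cultures. Findings elsewhere are mixed, so look for growth on your own uncoated glass.

**Action:** Eliminate the background by grafting polyethylene glycol (PEG) between regularly spaced gold nanodots. Anchor the molecule to the dots by its membrane-proximal end, using a His tag and a nickel-chelating linker. Vary the dose through dot spacing. Interpret the series only if PEG without protein retains essentially no cells.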